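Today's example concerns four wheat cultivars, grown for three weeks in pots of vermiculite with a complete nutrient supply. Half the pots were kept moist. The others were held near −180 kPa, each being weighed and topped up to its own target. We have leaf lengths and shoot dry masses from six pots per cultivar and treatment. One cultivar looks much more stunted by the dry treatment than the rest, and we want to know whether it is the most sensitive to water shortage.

Before answering, ask what else changes when a pot dries. In mineral soil, strength does. Even a loose loamy sand can go from about 0.3 to 1 MPa of penetrometer resistance by −200 kPa, and around 0.75 MPa shortens wheat leaves and reduces tillering with plenty of water available. In such soil, a ranking might mainly reflect how cultivars respond to impeded roots. We would need to measure resistance and test impedance separately.

These plants, however, grew in vermiculite, which barely hardens as it dries. That competing cause is absent, so the ordinary analysis will do.

For each cultivar, divide mean leaf length in the dry pots by the mean in the moist pots, and repeat for shoot mass. Then run an analysis of variance on the logged measurements, with cultivar, watering and their interaction. The interaction tests whether proportional losses differ. If our suspect has the lowest ratios, by more than pot variation explains, report it as the most sensitive of the four to this level of water shortage at the seedling stage.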